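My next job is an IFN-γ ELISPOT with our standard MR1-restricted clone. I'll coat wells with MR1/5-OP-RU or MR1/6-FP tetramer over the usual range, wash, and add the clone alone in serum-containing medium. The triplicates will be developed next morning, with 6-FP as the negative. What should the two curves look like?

I'm letting a close relative of the stimulus define zero. If it acts at all like the stimulus, I'll underestimate the effect. Fungal geneticists get caught that way when a strain with a switchable gene is already impaired with the switch on.

Could 6-FP do that here? It can activate a clone, for unknown reasons, when supplied at high concentration to dendritic cells, which take up soluble reagent. But my tetramer is stuck to the plate, and I'm adding no presenting cells. This tests direct recognition, the very format in which 6-FP is negative.

So I expect spots to increase with 5-OP-RU coating and the 6-FP curve to lie flat. I'll run it as written.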